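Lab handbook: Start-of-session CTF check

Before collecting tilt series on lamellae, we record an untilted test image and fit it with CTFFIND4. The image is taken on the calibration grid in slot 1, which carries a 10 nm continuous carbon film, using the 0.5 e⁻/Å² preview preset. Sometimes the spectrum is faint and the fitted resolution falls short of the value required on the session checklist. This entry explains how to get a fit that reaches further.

1. Confirm that the calibration film is in the beam. On lamellae at about 1–9 e⁻/Å², untilted fit resolution follows thickness and more dose mainly improves the score. A 10 nm film has negligible defocus spread, so that concern does not apply.
2. Increase the exposure to about 10–20 e⁻/Å². The preview preset leaves weak rings buried in shot noise, and carbon tolerates the extra dose.
3. Refit and read the fitted resolution, because that is what the checklist specifies. If it still falls short, check drift and microscope alignment, which can also weaken the fit.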